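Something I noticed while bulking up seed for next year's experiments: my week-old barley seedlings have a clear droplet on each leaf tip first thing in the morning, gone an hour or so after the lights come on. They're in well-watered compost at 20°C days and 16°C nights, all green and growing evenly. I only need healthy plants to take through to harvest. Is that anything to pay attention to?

No, that's guttation, and it's normal in healthy young barley. At night the stomata close while the roots keep taking up water, so pressure pushes a little sap out through pores at the leaf tips. It dries once the lights come on, and you'll see less of it as the plants grow.

Your temperatures suit barley well, so carry on as you are. Just let the compost surface dry slightly between waterings and don't leave the pots standing in water. For a good seed crop, start a weekly balanced feed at around three to four weeks if the compost has no slow-release fertiliser.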